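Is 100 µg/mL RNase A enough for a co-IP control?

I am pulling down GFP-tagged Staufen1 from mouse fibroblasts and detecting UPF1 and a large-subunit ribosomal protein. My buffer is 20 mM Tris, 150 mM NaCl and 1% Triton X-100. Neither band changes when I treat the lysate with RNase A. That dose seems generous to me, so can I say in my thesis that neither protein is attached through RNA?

Not yet, because even a generous dose cannot cut RNA that it cannot reach. Certain mRNA-protein particles resist it at 150 mM NaCl but become digestible in higher salt. Tight packing is the proposed reason, although the evidence is limited and you will have to test your own bait.

Take six 900 µL aliquots of lysate. Add 3 µL of 5 M NaCl to two, 63 µL to two and 93 µL to two. At a final 1 mL, these give 150, 450 and 600 mM. Include your usual RNase dose in one tube at each level and buffer in the other, then incubate, pull down and wash them all the same way. Work out partner/Staufen1 for each lane, and divide plus-RNase by minus-RNase within each level. Aim for four independent repeats.

Look at the highest salt where the minus-RNase lane keeps the partner. Release by RNase there means that your original test missed an RNA bridge. With no release anywhere, you can write "consistent with protein-mediated association." If both lanes are empty, salt broke the interaction, so try something in between.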